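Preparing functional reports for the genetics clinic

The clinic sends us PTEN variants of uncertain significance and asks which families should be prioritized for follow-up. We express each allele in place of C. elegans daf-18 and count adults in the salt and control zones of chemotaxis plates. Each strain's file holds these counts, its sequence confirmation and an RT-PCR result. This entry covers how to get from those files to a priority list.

1. Check the construct map before ranking anything. Between the daf-18 promoter and its own 3′ UTR, even correctly transcribed reference PTEN can act null, so harmless variants would appear damaging.

2. Rebuild such strains as native promoter, GFP::T2A, PTEN with its stop codon, and unc-54 3′ UTR, keeping the selection cassette downstream. This supports rescue from one copy. Preserve every element, because their separate contributions are unknown and increased protein is only a plausible explanation.

3. Run reference, matched null and wild type on the same day. Score each plate as (salt − control)/(salt + control). Proceed only if the gap between reference and null comfortably exceeds variation among plates, because every ranking depends on that gap.

4. Include G129E in the identical construct. It should resemble the null, showing that rescue requires PTEN activity.

5. Rank variants against the reference humanized strain. Rescue can be partial, so comparison with wild type would exaggerate defects.

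6. Withhold the list if these controls fail, since a construct problem could otherwise misdirect a family's follow-up. Label all reported findings as evidence from a worm assay.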